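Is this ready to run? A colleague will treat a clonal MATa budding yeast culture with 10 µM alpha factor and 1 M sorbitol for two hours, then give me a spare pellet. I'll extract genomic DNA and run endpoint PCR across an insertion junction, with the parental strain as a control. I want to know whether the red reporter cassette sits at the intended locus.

The sample comes through a harsh exposure, and cells lost along the way can make a response seem absent. Liver flukes show few dividing cells even after prolonged hydroxyurea is removed, possibly because those cells are dead.

Expect about a third of these yeast to die too. Their false red glow would mislead a fluorescence assay, where KCl would be the better osmolyte.

For death to bias your answer, though, it would have to change what you score. Living and dead members of a clone carry the same insertion, and the survivors alone provide ample template. Take the pellet, run the PCR beside the parental control, and look for the expected junction band.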